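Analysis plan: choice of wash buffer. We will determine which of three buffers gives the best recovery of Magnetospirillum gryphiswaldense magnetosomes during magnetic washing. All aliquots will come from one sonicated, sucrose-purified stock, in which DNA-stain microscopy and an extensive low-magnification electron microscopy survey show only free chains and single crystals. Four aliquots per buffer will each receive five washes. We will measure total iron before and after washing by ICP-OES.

The natural first choice is to divide final iron by starting iron and compare the buffers on that ratio. We will do exactly that.

Iron becomes misleading when a preparation contains unlysed cells. These can follow magnetosomes through magnetic washes and a 60% sucrose cushion, although only about 25–45% of their iron may be magnetite. By calculation, 90% lysis can then inflate the apparent amount of free magnetosomes by roughly 25–45%, favoring whichever extraction breaks fewer cells. Our aliquots, however, share a single stock in which two kinds of microscopy show only released particles. There are no cells for a buffer to retain, so no lysis correction or further disruption is needed.

We will mix the stock well before dispensing it, digest samples completely in acid, and subtract the matching buffer blanks. Recovery will be 100 × final iron mass / starting iron mass. We will compare buffers by one-way analysis of variance and report each mean with its 95% confidence interval as magnetosome recovery.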